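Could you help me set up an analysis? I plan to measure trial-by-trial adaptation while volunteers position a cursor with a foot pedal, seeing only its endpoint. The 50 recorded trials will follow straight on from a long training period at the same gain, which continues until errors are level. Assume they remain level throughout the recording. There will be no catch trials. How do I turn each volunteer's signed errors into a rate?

You can use the ordinary regression on the complete recording. Trials need excluding when a block captures people's first encounter with a gain, because the rate is lower early on and different starting errors can resemble differences in adaptation. Your volunteers enter the recording already trained at that gain, with level errors. There is no initial transient to remove, and trimming would waste data.

For each volunteer, pair every error with the one that follows it, which gives 49 pairs. Subtract the first member from the second, and regress that difference on the first member, including an intercept. In symbols, this is e[t+1] − e[t] = b0 + b1·e[t]. Robust regression is suitable, and −b1 is the rate.

To interpret it, put the same errors in random order many times and repeat the fit. Independent noise produces values near one, so a rate within that shuffled range would not demonstrate correction.

Keep all 50 trials, and report each rate with its confidence interval and shuffled range.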